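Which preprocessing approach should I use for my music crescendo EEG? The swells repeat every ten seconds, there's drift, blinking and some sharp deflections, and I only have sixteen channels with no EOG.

I'd use a very gentle high-pass filter, treat the sharp deflections according to their cause, and remove blinks with ICA. Sixteen channels are usually enough for that, with Fp1 and Fp2, or your most frontal pair, standing in for EOG. The priority is protecting 0.1 Hz, which standard cleaning can remove along with the drift.

- Inspect the continuous data first, marking bad channels and deflections. Single-channel jumps are usually electrode pops, while widespread ones suggest movement. Correct steps and interpolate brief spikes before filtering, which would smear them. Frontocentral deflections locked to note onsets or rising loudness may be real auditory responses, so measure those separately.
- Filter with a zero-phase high-pass at 0.01 Hz and a low-pass at 30 to 40 Hz. For short recordings, linearly detrend each whole block instead of high-passing. Never detrend single swells.
- Fit ICA on a copy high-passed at 1 Hz, excluding bad channels and segments, then apply the weights to your gently filtered data. Remove only the one or two clearly ocular components, since with few channels each can carry brain activity too.
- Interpolate bad channels afterwards and use averaged mastoids as the reference if you have them, because a sixteen-channel average can cancel a broad response.
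- To isolate the slow response, remove auditory transients identically across conditions, since their repetition can mimic an oscillation. Smooth the signal (s0) with a 0.5-second moving mean to get s1. Apply a 2-second median filter, then a Gaussian (1-second full width at half maximum), to s1 to get s2. Analyse s0 − s1 + s2.
- Drop the first swell and keep segments containing whole cycles, ideally ten or more. Average them, Fourier transform, and compare 0.1 Hz with neighbouring bins. Sound this slow may leave no reliable peak. Report harmonics separately, especially if listeners rated continuously, which can itself produce them. Avoid a blanket 100 µV rejection rule, which drift alone will trigger.

If ICA gives no clean blink component, interpolate across each blink, since a few hundred milliseconds matters little to a ten-second cycle. Regressing out frontal channels is a last resort, as it also subtracts auditory activity. For badly contaminated stretches, discard whole cycles to preserve phase.

Try this on two or three participants, comparing spectra before and after each step. Also plot blink rate across the swell, because people may blink at the loudest moment and create a convincing false peak.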